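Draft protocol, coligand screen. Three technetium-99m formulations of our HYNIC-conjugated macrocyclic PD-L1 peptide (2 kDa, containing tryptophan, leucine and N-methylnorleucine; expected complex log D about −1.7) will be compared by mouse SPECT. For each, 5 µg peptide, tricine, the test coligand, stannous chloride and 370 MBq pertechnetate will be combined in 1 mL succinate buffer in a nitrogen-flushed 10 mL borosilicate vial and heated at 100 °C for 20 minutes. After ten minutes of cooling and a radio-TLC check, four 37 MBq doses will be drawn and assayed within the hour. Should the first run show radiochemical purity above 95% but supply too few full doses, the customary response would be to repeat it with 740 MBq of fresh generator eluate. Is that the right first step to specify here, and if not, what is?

Doubling the activity makes sense if the batch contains too little, so decay is the first candidate. Heating, cooling and dispensing take about 90 minutes, and with a six-hour half-life roughly 310 MBq should remain. Four doses require 148 MBq, just under half the preparation. Ordinary vial residue and syringe dead space should not consume the other half, and evaporation from a sealed vial should be slight. A shortfall would therefore mean that over half the expected activity was either never added or not delivered.

Purity above 95% argues against poor labelling, and against colloid if the TLC system resolves it. However, the TLC spot represents only what is in the withdrawn liquid, whereas the 370 MBq refers to everything put into the vial. Labelled peptide bound to the wall or stopper never reaches the strip, so excellent purity can coexist with poor recovery.

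A log D of about −1.7 might seem to exclude such binding, but it describes partitioning of the whole complex. Tryptophan, leucine and N-methylnorleucine can still present a hydrophobic face. There are only 2.5 nmol of peptide, heated in glass with no surfactant or carrier listed, so a loss of a few micrograms would be enough. Adsorption is thus the leading risk, although it remains an inference. Using 740 MBq adds no peptide and blocks no surface. It might fill the syringes, but would probably leave the fractional loss unchanged. If that loss varied with coligand, the groups would receive different peptide masses, which could alter uptake at a saturable target such as PD-L1.

It is fairly certain that more eluate is the wrong first step, though less certain where the loss would lie. The protocol should instead specify a decay-corrected activity balance on the first batch, comparing the starting assay with the withdrawn liquid, the used syringes and the drained vial before and after a buffer rinse. If activity stays on the surfaces, the labelling should be repeated at 370 MBq with a little polysorbate, typically 0.01 to 0.05%, in all three formulations.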